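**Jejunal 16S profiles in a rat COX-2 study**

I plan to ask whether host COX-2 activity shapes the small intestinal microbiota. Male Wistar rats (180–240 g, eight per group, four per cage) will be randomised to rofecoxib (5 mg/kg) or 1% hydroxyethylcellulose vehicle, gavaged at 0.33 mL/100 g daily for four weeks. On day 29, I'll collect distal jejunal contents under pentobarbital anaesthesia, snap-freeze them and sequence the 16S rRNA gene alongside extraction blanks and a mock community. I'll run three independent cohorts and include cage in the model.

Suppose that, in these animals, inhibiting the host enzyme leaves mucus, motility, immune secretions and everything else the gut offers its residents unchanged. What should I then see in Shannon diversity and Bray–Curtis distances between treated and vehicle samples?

An oral drug meets gut bacteria as well as its host target, and the related inhibitor celecoxib has some direct antibacterial activity. Could rofecoxib shift the community even with the host environment unchanged? It would have to reach the distal jejunum at a growth-inhibiting concentration. Each rat receives only about 1 mg a day of a poorly soluble, well-absorbed compound, so dissolved levels there should be low and transient. Celecoxib's antibacterial action is also separate from COX-2 inhibition, and rofecoxib is not a recognised antibacterial. A direct effect is too unlikely to alter the prediction.

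You should therefore see no systematic difference between groups. Shannon diversity should overlap, with a treatment effect near zero across the three cohorts. Bray–Curtis distances between treated and vehicle rats should be about as large as those between rats given the same treatment in different cages of the same cohort. They will be well above zero, because jejunal communities vary considerably among animals.

On an ordination, the treatments should intermingle, although samples may cluster by cage or cohort. Cage mates share microbes through coprophagy, which your model allows for. If each cage receives one treatment, permute whole cages within cohorts in the PERMANOVA, and expect treatment to explain no more variation than chance would. Report the Shannon difference with its confidence interval to show how large an effect you can exclude.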